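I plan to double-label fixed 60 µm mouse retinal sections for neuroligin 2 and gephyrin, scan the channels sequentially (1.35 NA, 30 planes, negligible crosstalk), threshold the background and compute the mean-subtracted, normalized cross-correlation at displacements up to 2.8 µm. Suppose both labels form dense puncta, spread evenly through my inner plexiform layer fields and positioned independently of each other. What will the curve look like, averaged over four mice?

The curve will be essentially flat at zero, from no displacement out to 2.8 µm, with small random wiggles and no reproducible central peak.

With puncta this dense, many will overlap by chance, and a merged image may show plenty of apparent colocalization. Could that generate a peak? It would have to make overlap more frequent at zero displacement than at other displacements. For independent, evenly spread labels, shifting one channel breaks as many chance overlaps as it creates, on average. Subtracting the means removes exactly this expected overlap, because positive and negative products cancel. Higher density therefore adds coincidences without raising the expected correlation.

The processing does not create a peak either. Normalization only rescales the covariance, and thresholding each channel separately leaves independent signals independent. Optical blur broadens each label's autocorrelation, but cannot link the positions of one label to those of the other. Bleed-through could do that, but yours is negligible.

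Individual stacks will show shallow bumps and dips, roughly a punctum wide, because each contains a finite number of puncta. These vary in position and sign between fields, so averaging over four mice will shrink them toward zero.

This flat line is the appropriate baseline for your experiment. A reproducible peak at zero displacement, falling away over roughly the width of a punctum, would indicate that neuroligin 2 and gephyrin are spatially associated beyond chance.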